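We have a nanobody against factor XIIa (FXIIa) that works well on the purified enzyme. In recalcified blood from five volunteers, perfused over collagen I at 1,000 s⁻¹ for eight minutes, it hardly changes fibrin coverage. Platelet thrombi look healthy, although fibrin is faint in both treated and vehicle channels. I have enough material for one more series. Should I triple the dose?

Change the surface first by adding immobilised tissue factor (TF). Collagen alone gives your nanobody little fibrin to remove. Although TF might seem to bypass FXIIa, fibrin on it can remain partly FXIIa-dependent, making the absolute reduction larger.

1. Coat paired collagen spots at 50 µg/mL for an hour. Rinse, overlay the downstream spot with about 500 pM TF, and block. That spot is your primary readout.
2. Titrate TF with and without the FXIIa blocker corn trypsin inhibitor (CTI, 40 µg/mL at collection), until vehicle fibrin accumulates mainly between four and eight minutes.
3. For each donor, run vehicle, nanobody, CTI, inactivated factor VIIa (1 µM), and both reference blockers together. The combination should outperform either alone.
4. Calculate Δ = vehicle coverage − inhibited coverage, then Δ(with TF) − Δ(without TF). Report baselines, and avoid percentages near background.

The evidence is thin and other labs' findings are mixed, so verify that CTI lowers fibrin on your TF spots. If it does nothing, adjust TF before judging the nanobody.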